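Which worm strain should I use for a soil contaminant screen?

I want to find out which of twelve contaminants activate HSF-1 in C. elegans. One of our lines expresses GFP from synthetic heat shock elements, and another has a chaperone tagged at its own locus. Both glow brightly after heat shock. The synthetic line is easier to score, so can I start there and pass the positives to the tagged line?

Expose both lines to all twelve. Their brightness after heat shock qualifies them for heat, but each may overlook other stresses.

Budding yeast illustrates the danger. A synthetic heat shock element driving lacZ can pick up peroxide and largely miss glucose starvation, whereas tagged Hsp26 and Btn2 can pick up starvation and largely miss peroxide. In a funnel like yours, starvation would drop out in round one and peroxide in round two. Support for this is limited and labs disagree, so check whether worms behave similarly:

1. Give age-matched animals of each line several doses of each contaminant, and image at several times.
2. Calculate fold induction as treated fluorescence divided by that of identically handled vehicle controls.
3. Repeat independently, and record which lines reliably report each contaminant.
4. Keep anything that induces either line.
5. Confirm by mutating the heat shock elements in the responding promoter and looking for loss of induction. Native promoters also answer to other transcription factors.

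If neither line brightens, write "activation not detected," since both could be blind to that compound.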